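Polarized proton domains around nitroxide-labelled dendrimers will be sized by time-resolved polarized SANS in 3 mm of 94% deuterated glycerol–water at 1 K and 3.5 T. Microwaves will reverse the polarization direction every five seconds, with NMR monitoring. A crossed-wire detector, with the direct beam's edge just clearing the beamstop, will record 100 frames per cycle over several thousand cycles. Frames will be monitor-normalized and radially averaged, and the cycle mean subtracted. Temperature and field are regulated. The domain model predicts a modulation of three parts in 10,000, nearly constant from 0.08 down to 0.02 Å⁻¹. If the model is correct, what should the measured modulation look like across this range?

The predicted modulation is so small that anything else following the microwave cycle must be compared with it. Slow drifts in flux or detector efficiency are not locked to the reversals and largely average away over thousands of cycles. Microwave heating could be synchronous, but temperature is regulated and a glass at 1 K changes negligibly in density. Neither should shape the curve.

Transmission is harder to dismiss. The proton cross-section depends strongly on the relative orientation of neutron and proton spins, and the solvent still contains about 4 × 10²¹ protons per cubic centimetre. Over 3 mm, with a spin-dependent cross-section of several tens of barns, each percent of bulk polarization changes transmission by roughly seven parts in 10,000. The actual swing must come from NMR, however, and a bulk change of 10⁻⁴ would alter transmission by only about 10⁻⁵.

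Can the detector itself be assumed steady across the frames? Anything tied to its readout cycle would survive both summation and mean subtraction, and the leaking beam would give a few pixels great weight. Whether this happens cannot be calculated, and has been found experimentally in only one such detector. Pixel responses can oscillate by several parts in 10,000, with a phase that shifts between rows. Even illumination largely averages this out, but modulation from leaked beam spreads along the wires into the low-Q data.

Even with a correct model, the curve may therefore be near three parts in 10,000 at 0.08 Å⁻¹ yet badly distorted, or cancelled, towards 0.02 Å⁻¹. The sign and size depend on the instrument. Measure a solvent blank with identical cycling, framing and beamstop, and subtract its time-dependent part. Do not normalize frames to the beam spot, whose apparent transmission change may be mostly instrumental.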